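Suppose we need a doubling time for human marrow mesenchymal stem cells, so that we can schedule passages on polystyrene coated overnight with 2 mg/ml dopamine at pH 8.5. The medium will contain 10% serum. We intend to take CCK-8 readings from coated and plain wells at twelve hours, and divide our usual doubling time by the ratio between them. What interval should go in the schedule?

Begin with what produces a reading. After subtracting a cell-free blank, the signal is S = aN, where N is cell number and a is activity per cell. This assumes that the assay is in its linear range and free of interference.

Next assume steady exponential growth after the cells settle. Then N(t) = N₀ × 2^(t/T), where N₀ is the effective starting number and T is the doubling time. Writing c for coated and u for uncoated, the signal ratio is

R(t) = (a_c/a_u) × (N₀c/N₀u) × 2^[t(1/T_c − 1/T_u)].

One value of R cannot separate the starting factors from the growth term, so it cannot supply T. That matters because heavy polydopamine makes these cells attach more firmly and divide more slowly. R exceeds one for about 12 hours, but a longer T_c makes the exponent negative, and R is below one at 24–72 hours. Activity per cell remains similar, and the late shortfall is in number. The proposed calculation could therefore shorten the schedule when it should lengthen it.

Different laboratories obtain different results, so measure the terms locally. Seed plain and coated 96-well plates together, using at most about 4,000 cells per well and keeping them subconfluent. Obtain S, and N from DNA content, at about 6, 24 and 72 hours. Compare both with the plain wells at each time, and calculate a = S/N.

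Dividing the counts at two times cancels N₀, which gives

T = 48 hours × ln 2 / ln(N₇₂/N₂₄).

When S and N both finish below control, confirm slower division with EdU and a dead-cell stain, since death also lengthens the apparent T. When only S does, examine interference or metabolism. The time to passage is then T × log₂(target number/current number).

Because the aim is expansion, default to a dilute or brief coating, or add collagen, and schedule from the count-based T for that surface.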